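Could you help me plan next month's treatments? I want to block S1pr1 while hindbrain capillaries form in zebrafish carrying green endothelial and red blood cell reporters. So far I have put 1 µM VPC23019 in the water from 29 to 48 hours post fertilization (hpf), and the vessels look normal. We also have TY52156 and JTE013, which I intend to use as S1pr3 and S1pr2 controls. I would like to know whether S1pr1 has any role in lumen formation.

An antagonist's mammalian selectivity does not reliably predict its target in a zebrafish embryo. Your intended S1pr3 control, TY52156, is actually the best starting choice for S1pr1, at 100 µM. VPC23019 at 50 µM seems to cover S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 at 50 µM is unlikely to rescue excess S1pr2, making it a poor control. Your present dose is fiftyfold below VPC23019's working concentration.

Here is what I would do.

1. Confirm expression in your capillaries. Expect s1pr1 and s1pr5a, with very little s1pr2 or s1pr3b, so separating the first two matters especially.
2. Prepare four sets of embryos, each injected with one mRNA at the one-cell stage. Begin with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg each for s1pr3a and s1pr5a. Tune the amounts until you can score a phenotype reliably.
3. Divide every set among vehicle and the three drugs at the working concentrations above, treating from 5.5 to 24 hpf. Keep all the combinations, because the receptors a drug supposedly spares are the real test.
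4. Compare the fractions affected, and choose the drug and dose that rescue only the s1pr1 set. You can try lower doses too, but dilution may not bring back mammalian selectivity.
5. Return to the capillaries with a positive control, since even effective blockade alone should leave them looking normal. Inhibit Wnt with 20 µM IWR-1 from 29 to 48 hpf, and expect only about a quarter to carry blood. Adding TY52156 or VPC23019 should rescue lumen formation. Stop there, as VPC23019 from 48 to 72 hpf causes brain hemorrhage.
6. Repeat the IWR-1 treatment after transient CRISPR knockout of s1pr1, looking for partial rescue.

Support for these targets is thin and includes no binding measurements, so trust your own panel. It will say nothing about untested receptors or other species, and JTE013 might work in another window or assay.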